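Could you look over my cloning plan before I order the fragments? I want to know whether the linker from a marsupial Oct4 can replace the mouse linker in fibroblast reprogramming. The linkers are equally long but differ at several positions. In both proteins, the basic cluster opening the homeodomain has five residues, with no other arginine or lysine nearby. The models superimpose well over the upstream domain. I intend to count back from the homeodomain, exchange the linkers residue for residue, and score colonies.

Your residue-for-residue exchange is suitable. Counting back causes trouble when the donor has a longer basic cluster than the recipient, because the surplus residue travels with the linker and adds a charge beside a DNA-binding element. Your clusters both have five residues and clear edges, so counting reaches the same boundary in each. You need no gap or additional junction variants.

Here is how I would proceed.

1. Use your superimposed models to start the replacement after the upstream domain's last equivalent residue.
2. Finish it immediately ahead of the cluster, and order that one chimera.
3. Sequence the finished clone through both joins.
4. Transduce one batch of fibroblasts with the chimera, mouse Oct4 or empty vector, keeping the other reprogramming factors constant.
5. Confirm similar expression with a shared tag, since an Oct4 antibody might recognize the two proteins differently.
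6. Score colonies on the same day, and repeat with independent cell preparations.

If the chimera consistently gives fewer colonies at equal expression, you can attribute the shortfall to the linker.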